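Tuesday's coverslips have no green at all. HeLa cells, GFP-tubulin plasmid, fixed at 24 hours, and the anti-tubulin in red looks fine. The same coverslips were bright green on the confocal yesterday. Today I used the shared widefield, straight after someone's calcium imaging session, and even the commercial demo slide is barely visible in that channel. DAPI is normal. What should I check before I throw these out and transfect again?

Keep the coverslips. A dim demo slide points to the widefield's green light path, probably left set up for calcium imaging. Put the demo slide back on and check these in order:

1. Check the filter cube and any separate filter wheels. A Fura-2 setup excites at 340 and 380 nm, which is poor for EGFP. You want excitation around 470 to 490 nm, a dichroic near 495 nm and emission around 525 nm. Look at the actual cube, since it may have been swapped without updating the software.
2. Check the illumination. Calcium imagers often turn the blue LED right down or insert neutral density filters to limit bleaching. With the GFP channel on, a piece of paper on the stage should show a bright blue spot. Avoid looking into the beam, as it could still be UV.
3. Reload the standard GFP acquisition settings. Try a 100 to 300 ms exposure and autoscale the display. If green looks bright through the eyepieces, the problem is on the camera side.

Once the demo slide looks normal, try your cells. If it stays dim, ask the previous user or facility manager what changed, and use the confocal meanwhile. Store the coverslips dark at 4°C, and only consider transfecting again if they have also gone blank on the confocal at yesterday's settings.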